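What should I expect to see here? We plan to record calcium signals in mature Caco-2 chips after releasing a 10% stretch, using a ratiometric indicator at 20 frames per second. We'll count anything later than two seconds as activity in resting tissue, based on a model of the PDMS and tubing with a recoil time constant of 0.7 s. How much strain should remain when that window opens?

Most people would ask about brightness changes as the membrane moves, but ratio imaging largely cancels those. I'd look instead at a settling time calculated with the softest component left out. That omission can be harmless for the size of a deformation and serious for its duration, because a material that bears little static load may still resist flow.

Your model omits the epithelium. For a simple exponential, it predicts about 0.6% strain at two seconds. With a time constant of one second, about 1.4% would remain, and you might label responses to continuing movement as resting activity.

That slowing is realistic. Mature tissue can shift recoil from about 0.7 to 1.0 s while leaving static stretch apparently untouched, probably by viscous damping. The evidence from other labs is mixed, so measure it. Track landmarks for at least five seconds after release and fit the decay after any immediate jump. Afterwards, trypsinize for an hour, confirm removal and repeat with unchanged tubing. The excess over that baseline can double as a contact-free integrity measure, so damaged cultures may settle sooner. Open each chip's window at three of its own measured time constants, which is about three seconds if the effect holds.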